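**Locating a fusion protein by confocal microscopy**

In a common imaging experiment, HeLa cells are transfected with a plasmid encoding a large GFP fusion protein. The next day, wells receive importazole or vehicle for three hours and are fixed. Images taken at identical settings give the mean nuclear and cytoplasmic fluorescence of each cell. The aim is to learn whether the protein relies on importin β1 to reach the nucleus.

Include wells expressing a non-nuclear GFP fusion from the same promoter, and judge any nuclear dimming against the general loss of signal. Within three hours, importazole can leave cells with less plasmid-encoded protein overall. A darker nucleus is thus insufficient evidence, and the cytoplasm may darken even when entry is inhibited.

Subtract the fluorescence of untransfected cells. For each construct and compartment, divide the mean intensity with drug by that with vehicle. The control's cytoplasmic value estimates the general loss. Next, divide the test protein's nuclear value by its cytoplasmic value, which cancels uniform dimming. A quotient near one suggests a change in abundance alone. A quotient consistently below one over three or more independent transfections indicates impaired import, provided that the control's nuclei do not dim similarly. Distrust the calculation when nuclear fluorescence approaches the control's background.

The evidence for falling abundance is narrow, and reports disagree. Since the control may also behave unlike the test protein, measure both in whole lysates from matching drug and vehicle wells.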